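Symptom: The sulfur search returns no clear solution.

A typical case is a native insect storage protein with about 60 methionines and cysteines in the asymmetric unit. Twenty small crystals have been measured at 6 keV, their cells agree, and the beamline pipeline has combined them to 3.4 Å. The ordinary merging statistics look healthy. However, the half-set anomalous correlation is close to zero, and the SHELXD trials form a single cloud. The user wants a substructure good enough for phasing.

Likely cause: The merge may have buried the signal. Conventional scaling, as in AIMLESS, can leave errors that rival the roughly 1% Bijvoet differences, and extra multiplicity does not necessarily remove them.

First remedy: Return to the unmerged files, check that indexing agrees, and run them all through phenix.scale_and_merge without combining Friedel mates. This applies local scaling and weights each set to preserve anomalous differences. Include crystals whose own anomalous correlation is zero or slightly negative, as useful ones often look that way. With uneven sweeps, change minimum_datafile_fraction from 0.30 to below the smallest observation count divided by the largest.

Check: Take the new intensities into SHELXC and find where d″/σ drops to 1.3–1.4; pure noise gives about 0.8. Use that cutoff for as many as 10,000 SHELXD trials. Look for a detached group with high CCall and CCweak, and verify it by density modification.

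If the fault persists: Remove truly non-isomorphous crystals and add long, gentle exposures of good ones. This remedy is not widely tested, especially with substantial radiation damage, so compare merges side by side.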